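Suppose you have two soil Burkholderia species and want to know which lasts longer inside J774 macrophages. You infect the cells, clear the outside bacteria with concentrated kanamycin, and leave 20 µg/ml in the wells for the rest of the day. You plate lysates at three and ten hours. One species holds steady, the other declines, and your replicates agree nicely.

Most of you would compare the ratios and name a winner. But macrophages drink their medium, and over seven hours even a barely lethal kanamycin dose can lower counts inside them. The more sensitive species suffers more, which could explain your whole gap. Repeat the experiment with a two-hour kill, three washes, and then medium containing no antibiotics at all. Plate supernatants after washing, midway and at harvest, checking that outside bacteria stay few relative to those in the lysate. Now divide final counts by baseline counts. If the gap disappears, suspect the drug.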